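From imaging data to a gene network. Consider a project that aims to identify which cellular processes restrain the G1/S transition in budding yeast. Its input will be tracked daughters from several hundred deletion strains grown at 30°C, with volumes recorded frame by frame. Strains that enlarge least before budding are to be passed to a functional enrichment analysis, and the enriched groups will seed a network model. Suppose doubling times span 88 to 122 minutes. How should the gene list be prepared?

An enrichment analysis inherits any bias in its input, and a list chosen by low enlargement favours slow growers. Among wild-type daughters born at one size, average G1 duration is nearly constant across media giving doubling times of 86–124 minutes. Many small deletion strains, including large ribosomal subunit mutants, likewise keep their schedule while adding less volume. The network could therefore present protein synthesis as a brake on division simply because it supports growth.

Build the list from birth-to-budding times compared at equal birth size, with at least 100 daughters per strain. In one suitable procedure, the ranges containing 80% of mutant and of wild-type birth sizes are overlaid, and their common portion is divided into ten bins of equal width. The score is the mean of the ten mutant-minus-wild-type differences in median duration.

Timing is only a partial correction, so volume gain is scored in the same bins. Reduced gain by itself is expected of slow growth, and shortened G1 with normal gain is probably a false hit. Confirm strains showing both reductions with at least 300 daughters, and submit those genes for enrichment.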